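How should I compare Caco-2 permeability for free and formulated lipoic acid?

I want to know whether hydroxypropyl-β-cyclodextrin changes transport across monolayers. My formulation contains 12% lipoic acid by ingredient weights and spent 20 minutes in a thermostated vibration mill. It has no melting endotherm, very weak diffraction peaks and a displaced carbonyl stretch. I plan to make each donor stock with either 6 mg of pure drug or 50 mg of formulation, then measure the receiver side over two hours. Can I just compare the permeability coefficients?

Only once you know the real donor concentrations. Apparent permeability is the transport rate divided by the product of membrane area and starting concentration, so drug that was never there will look like poor transport.

Milling can remove something like two fifths of lipoic acid despite cooling, probably through heat and shear at the impacts. Your three observations would look much the same after such a loss, and you could end up blaming the cyclodextrin. That rough size rests on limited evidence, with degradation inferred from missing drug, so measure your own batch.

1. Take several portions of fresh formulation, plus the same ingredients unmilled. Sonicate each in methanol and water at equal volumes, filter, and run HPLC with detection at 215 nm.
2. Divide the intact drug found by the powder weighed to get loading. Divide that by 0.12, accounting for any moisture change, to get recovery.
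3. If recovery is poor, lengthen the extraction and assay rinses of the jar and balls, since lipoic acid can cling to them.
4. Weigh 6 mg divided by the measured loading for each stock. A loading of 0.08, for example, would require 75 mg.
5. If the gap is that large, remake the material. Topping up exposes the cells to more cyclodextrin and any degradation products, either of which could affect transport. If milling is your only option, follow content and crystallinity over time at lower energy.
6. Otherwise, dissolve 1 g of total solids in 50 mL of water at 40 °C, adding the cyclodextrin first. Freeze-dry it, or spray-dry with a 120 °C inlet and a 54 °C outlet, and compare recoveries. Spray-drying can be gentle because exposure is brief and evaporation cools the droplets.
7. When you dissolve the powder, confirm that drug in solution plus any in the residue matches the assayed amount.

Then calculate both coefficients from measured donor concentrations.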